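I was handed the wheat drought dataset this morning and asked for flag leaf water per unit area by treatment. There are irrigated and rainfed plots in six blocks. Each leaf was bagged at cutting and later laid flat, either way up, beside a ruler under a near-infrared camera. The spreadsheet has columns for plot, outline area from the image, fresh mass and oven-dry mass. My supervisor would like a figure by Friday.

The combination of near-infrared imaging and leaves lying either way up makes me pause. Orientation matters when water is inferred from reflectance. The bottom of a flag leaf is the brighter side in the near-infrared and the darker one around 1600 nm, so an index built on those bands flatters it, although the strongest water bands suggest the reverse. Tissue structure or composition is probably responsible.

But what did this camera actually supply? It gave only an outline, and a flat leaf has the same area from either side. My water values come from the balance. Reflectance never enters the estimate, so I have no reason to reimage anything or fit an optical model.

I'll calculate (fresh mass − dry mass)/area for each leaf, after checking the units and looking for typing errors or folded blades. Then I'll average within plots and fit treatment plus block. Friday's figure will show the plot means, joined by block, along with the estimated treatment difference and its confidence interval.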